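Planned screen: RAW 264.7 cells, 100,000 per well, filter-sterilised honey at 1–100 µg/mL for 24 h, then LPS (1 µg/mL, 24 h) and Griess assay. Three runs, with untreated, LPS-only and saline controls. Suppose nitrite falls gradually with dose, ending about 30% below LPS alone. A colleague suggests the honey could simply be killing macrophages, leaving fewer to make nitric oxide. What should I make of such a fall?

If this fall were misleading despite good controls, the fault would lie in something that happens only in the honey wells. Cell loss is one candidate, since Griess measures nitrite per well and none of the controls counts cells. It would require losing roughly a third of the producing cells. Yet 100 µg/mL is only 0.01% honey, adding about 0.5 mM sugar to medium that already contains many times that. Osmotic and pH effects are negligible, and even a methylglyoxal-rich honey would supply only about 1 µM. Peroxide generation should also be slight and readily cleared. Honey's toxicity generally calls for concentrations around the percent range, roughly a hundred times higher.

A less obvious candidate is the pretreatment. Filtration does not remove endotoxin, and 24 hours of exposure can make macrophages tolerant to later LPS. Substantial tolerance would probably need something approaching 1 ng/mL, which means roughly 10 µg per gram of honey at the top dose. That would be heavy contamination, so it is possible for an individual sample but is not the default explanation.

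Finally, honey could consume nitrite or interfere with colour development. A 30% fall would typically represent several micromolar to roughly ten micromolar nitrite, whereas phenolics and ascorbate at this dilution should be around or below one micromolar. That is too little to explain it.

The fall is therefore best read as a modest, dose-dependent reduction in LPS-induced nitric oxide production, and killing is an unlikely explanation at these doses. A parallel viability measurement would answer the colleague cheaply and should show little change. The result supports following up the honey as a screening hit, although it does not identify the active component or its mechanism.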